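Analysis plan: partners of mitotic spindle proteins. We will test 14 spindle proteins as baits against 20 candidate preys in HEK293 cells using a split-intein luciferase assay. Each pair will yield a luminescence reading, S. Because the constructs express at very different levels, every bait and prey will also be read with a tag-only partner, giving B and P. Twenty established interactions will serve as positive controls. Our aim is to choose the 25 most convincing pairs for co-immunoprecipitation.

Pairs will be ranked by how far they exceed a measured background line. We will not rely on S/(B × P), because background can grow much more slowly than that product. The ratio then penalizes well-expressed pairs and may rank little better than raw luminescence.

The same experiment will include 80 presumed non-interacting pairs spanning the candidates' range of B × P. Since spindle proteins often bind one another, these will use unrelated partners, each with its own tag-only control.

Using base-ten logarithms, we will fit log S = α + β·log(B × P) to these negatives alone, so that real interactions cannot lift the line. Every pair will receive the score log S − α − β·log(B × P). Up to 25 top candidates above the negatives' 95th percentile will advance, and any outside the calibrated range will be flagged.

Evidence for this correction is limited, so we will compare raw, divided and fitted scores by ROC area, using the positives and negatives withheld from fitting. Low scores will not be reported as proof against binding.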